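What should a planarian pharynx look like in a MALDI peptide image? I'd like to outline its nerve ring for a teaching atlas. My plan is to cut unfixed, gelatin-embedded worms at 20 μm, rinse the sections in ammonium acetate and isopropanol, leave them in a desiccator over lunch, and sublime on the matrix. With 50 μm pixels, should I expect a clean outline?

Best answer. Your outline depends on a delicate, soaked solid staying in one piece while its liquid evaporates. That is when such solids tend to fracture. The likely reason is capillary pressure, which grows as pores get narrower and is present however leisurely the drying.

For you, that means that the rinse leaving the unfixed worm can break up the anatomy before the laser ever reaches it. Expect cracked sections, and wherever a crack crosses the pharynx, an interrupted or distorted outline. Your atlas could end up showing a continuous structure as separate clusters.

Pixels of 50 μm won't hide this, and swapping the desiccator for nitrogen won't prevent it, since rinsed planarian sections crack with either. Borrow a critical point dryer from an electron microscopy lab. Put the sections into it directly from the rinse, submerged in about 10 ml of isopropanol. Fill with liquid CO₂, purge for 4 min, hold above 1200 psi and 31 °C for another 4 min, and bleed slowly while warm. You should get much less cracking, with neuropeptides still detectable and localized, though you'll need a nuclear-stained neighbouring section to confirm the anatomy.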